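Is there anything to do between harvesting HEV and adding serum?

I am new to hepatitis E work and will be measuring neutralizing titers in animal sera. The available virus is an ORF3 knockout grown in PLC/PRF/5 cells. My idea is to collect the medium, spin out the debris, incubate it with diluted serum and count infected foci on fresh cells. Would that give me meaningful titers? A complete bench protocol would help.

You need a detergent treatment before the serum goes in. ORF3 recruits capsids to the exosomal budding machinery, so people expect a knockout to be naked. Yet the virus that PLC/PRF/5 cells release without it still has a quasi-envelope. Anti-capsid antibodies cannot reach their targets, and a strongly neutralizing serum reads as negative. This is established for a start-codon mutant of genotype 3c strain 47832c, and it is the default to assume for knockout supernatant from these cells.

Here is the procedure, with workable starting settings.

1. Centrifuge the medium at 3,220 × g for 7 minutes and keep the supernatant.
2. Reserve an aliquot without detergent.
3. To the remainder, add 10% (w/v) aqueous sodium deoxycholate to a final 1%, which is 100 µL per 900 µL of supernatant.
4. Incubate for 2 hours at 37°C. This takes off the membrane and leaves infectious capsids exposed.
5. Ultrafilter at 3,320 × g for 10 minutes in a polyethersulfone device with a 50,000 molecular weight cutoff. Your virus stays above the filter.
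6. Determine the infectious titer and choose a countable dose. RNA copies are a poor guide, as each represents less infectivity than it does for wild type.
7. Mix that dose with fourfold dilutions of your samples and of known positive and negative sera, then infect and stain as planned.

Should your mutant differ from the one above, also run the two control sera against equal infectious doses of treated and mock-treated stock. Equal neutralization of both would let you omit the detergent. The result to expect, though, is that only treated virus is neutralized, out to roughly 1:1,000 or further with a strong serum. With that result, keep the deoxycholate step and report all your titers against stripped virus.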